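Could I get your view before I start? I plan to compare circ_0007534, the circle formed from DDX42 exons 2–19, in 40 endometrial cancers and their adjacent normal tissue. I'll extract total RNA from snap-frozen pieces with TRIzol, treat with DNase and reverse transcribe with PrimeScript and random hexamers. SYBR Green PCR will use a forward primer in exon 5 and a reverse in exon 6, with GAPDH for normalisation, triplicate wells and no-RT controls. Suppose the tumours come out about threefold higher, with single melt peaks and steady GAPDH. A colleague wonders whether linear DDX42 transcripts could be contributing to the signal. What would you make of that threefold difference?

The deciding issue is what the primers can distinguish. A circle made from exons 2–19 contains the ordinary exon 5–6 junction, but so does linear DDX42 mRNA. A forward primer in exon 5 and a reverse in exon 6 face each other on both templates and give an identical product. Random hexamers copy both RNAs, and nothing in the preparation removes the linear form.

For the signal to represent the circle, the circle would have to supply most of the template. Most circles are considerably less abundant than their host mRNA, so the reverse is likelier. If it supplied, for illustration, 5% of the signal in normal tissue, it would need to rise about fortyfold to triple the total by itself. A roughly threefold rise in mRNA would do so with no change in the circle.

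The controls cannot separate these possibilities. Identical amplicons give a single melt peak, DNase and no-RT controls address genomic DNA, and steady GAPDH supports only the normalisation.

The colleague is right. The result would show about threefold more DDX42 RNA containing exons 5–6, probably mostly linear, while circ_0007534 could be higher, unchanged or lower. Before starting, replace the primers with a divergent pair, forward in exon 19 and reverse in exon 2, and confirm the back-splice junction by sequencing the product. Check RNase R resistance against a mock-treated sample, and measure linear DDX42 separately with an amplicon extending outside the circle, such as exons 1–2.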